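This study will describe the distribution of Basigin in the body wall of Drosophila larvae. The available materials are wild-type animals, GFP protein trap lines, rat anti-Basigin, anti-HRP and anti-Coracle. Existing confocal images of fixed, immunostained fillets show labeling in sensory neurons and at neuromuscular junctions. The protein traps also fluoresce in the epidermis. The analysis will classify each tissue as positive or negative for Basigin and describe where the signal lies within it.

The epidermis will be scored from fillets that receive primary antibody before fixation. Fixing first can eliminate specific epidermal signal while leaving neurons and neuromuscular junctions bright, so those structures will not count as positive controls for the epidermis. The existing images will support neuronal and neuromuscular calls only.

Samples will be prepared in six steps.

1. Fresh, unfixed fillets will sit for 15 minutes at room temperature in rat anti-Basigin, initially diluted 1:100 in saline without detergent.
2. Unbound antibody will be removed with three PBS rinses lasting 3 minutes apiece.
3. Fixation will follow at once, using 4% paraformaldehyde for 18 minutes at room temperature with gentle agitation.
4. Washing, permeabilization and blocking will use Tween-20, provisionally at 0.3%. The antibody reportedly requires it instead of Triton X-100, although this substitution cannot recover epidermal staining by itself.
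5. Anti-HRP will be added to mark dendrites, and anti-Coracle to mark septate junctions and sites of dendrite enclosure.
6. Secondary incubation, final washes and mounting will also exclude Triton.

Every batch will include fixed-first and no-primary fillets, acquired with identical settings. Dilution will be chosen by epidermal signal over background. The expected pattern is labeling at cell borders and along some dendrite segments, overlapping Coracle.

A positive call will require signal above the no-primary control and agreement with independent protein traps, since live antibody can cluster its target and tags can shift localization. Signal along dendrites could come from either cell type, so tagged Basigin expressed only in the epidermis will be used to assess an epidermal contribution. Epidermal knockdown will provide a further specificity test.

Conclusions will be limited to accessible surface Basigin. The procedure rests on qualitative evidence from one antibody, and the reason fixation interferes is unknown, so no mechanism will be inferred.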